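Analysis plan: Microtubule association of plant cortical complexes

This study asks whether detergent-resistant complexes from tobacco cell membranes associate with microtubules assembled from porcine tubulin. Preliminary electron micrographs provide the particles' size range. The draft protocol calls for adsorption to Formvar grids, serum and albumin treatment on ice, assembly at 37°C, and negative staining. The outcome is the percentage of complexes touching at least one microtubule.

Only grids blocked again at the assembly temperature will enter the analysis. Under the draft protocol, microtubules could adhere to the warmed Formvar and lie against complexes that never bound them. We will therefore follow the cold blocks and rinse with 15 minutes at 37°C in 10% goat serum containing protease inhibitors at 1:100, rinsing again before tubulin. Buffer alone is no substitute, since it cannot cover sites that warming might expose.

This step has only been supported qualitatively in another system, so scoring will depend on a blank-grid check. We will compare microtubule counts per random field across unblocked, cold-only, and cold-plus-warm blanks. We require filaments on the first and almost none on the last, and will lengthen the warm incubation if necessary.

The primary comparison will be the percentage of complexes contacted versus that of equally blocked latex beads of matching size. Tubulin-only grids will define the counting cutoff, and complexes given only GTP will reveal damage. Any excess will be reported as association, leaving capture versus nucleation unresolved.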